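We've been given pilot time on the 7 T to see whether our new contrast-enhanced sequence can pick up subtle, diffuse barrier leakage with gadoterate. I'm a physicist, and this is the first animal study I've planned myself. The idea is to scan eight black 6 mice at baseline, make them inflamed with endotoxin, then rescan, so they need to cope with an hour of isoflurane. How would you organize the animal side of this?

I'd give 2 mg/kg intraperitoneal endotoxin (LPS, E. coli O55:B5) on two consecutive evenings and rescan 24 hours after the second dose. A single 3 mg/kg dose may leave little leak to image, while 5 mg/kg can kill mice. Inject one hour after lights-off under red light, since morning dosing gives less leak, and book evening scans to match.

1. Involve the facility vet now for approval, humane endpoints and someone skilled at tail vein catheters. Use 10 to 12 week old mice of one sex, acclimatized for a week.
2. Run baselines at least three days before LPS so the veins recover. Acquire a T1 map, then inject 0.2 mmol/kg gadoterate during the dynamic series, allowing for catheter dead volume.
3. Take two mice through first to check gadoterate leakage and anesthetic tolerance, since responses vary between labs and LPS lots. Then treat four more and give two saline to check repeatability, staggering injections to match scan slots.
4. Provide warmth, wet food and subcutaneous saline, checking at least twice daily. Expect about 10% weight loss, possibly more after the second dose, and don't scan cold or poorly responsive mice.
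5. Maintain 1 to 1.5% isoflurane, 37°C and roughly 80 to 120 breaths per minute. Sick mice need less anesthetic and cool quickly.
6. Finish with perfusion and an independent leakage measure, such as sodium fluorescein, so a negative scan is interpretable.

If the first pair is too sick, drop to 1 mg/kg per dose, accepting that leakage may be undetectable. If they cope but show nothing, try 0.5 mmol/kg gadoterate with matching baselines. Measure a vascular input function every session, because LPS slows renal clearance and higher blood gadolinium can mimic leakage.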